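## Older wild-type plates can look damaged

In wild-type FVB/NJ mice, inner hair cell cuticular plates look regular at one to two months but are enlarged and carry a small knob by four months. At six months, they can overhang neighboring supporting cells. At four months, two-dimensional scanning electron microscopy (SEM) scored by plate area fails to distinguish this change from the swelling in diap3-overexpressing mice. Using young plates as your standard therefore risks blaming a mutation or treatment for a change that controls share.

The cause is unknown. The knob could reflect normal aging or subclinical pathology peculiar to the strain or its housing. These wild types appear to hear well, so do not take good hearing as proof of unchanged plates.

## Scoring older inner hair cells

1. Include wild types at every age examined, with at least three cochleas per age and genotype. Match colony, processing, cochlear position and viewing angle. These controls reveal the overlap whatever its cause, but do not resolve it.

2. Score plates and stereocilia bundles separately, each as a fraction of cells examined. In diap3-overexpressing mice, bundle fusion correlates with loss of auditory brainstem response amplitude, whereas plate enlargement does not.

3. Apply your damage criteria blind to your older wild types and to identically processed wild types aged one to two months. If few plates are flagged at either age, keep ordinary SEM scoring. If many young plates are flagged, review your criteria and preparation, then repeat. If many older plates but few young ones are flagged, continue to step 4. This check shows whether your criteria pick up an age-related change, but not why it occurs.

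4. Compare plate interiors in control and experimental mice of the same age by transmission electron microscopy. Cut radial sections at a matched position, such as the 16-kHz region. Wild-type plates remain homogeneous at six months, whereas mutant plates at one to two months are displaced or discontinuous. This method is workable, though laborious, and it is not established that it separates older groups of the same age.

## When ordinary SEM is enough

The change is known from inner hair cells in one FVB/NJ colony, whose outer hair cells show few surface defects. Its exact onset, its course beyond six months and its occurrence in other colonies or strains are not established.

Use ordinary SEM with matched controls to count missing cells or clearly fused bundles, or to detect gross plate swelling at one to two months. In older mice, if many control plates are flagged, require evidence beyond enlargement before attributing damage to your experiment.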